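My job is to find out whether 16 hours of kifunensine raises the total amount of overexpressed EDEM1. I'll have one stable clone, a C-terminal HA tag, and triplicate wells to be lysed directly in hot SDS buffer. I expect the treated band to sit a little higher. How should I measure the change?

Uneven transfection is the obvious worry, but every well comes from the same stable clone.

What gives me pause is treating one band as one species. Different molecules can share a position and all be credited to the expected one. On nonreducing leaf blots, background that is probably the abundant enzyme Rubisco can pass for a disulfide-linked complex of the target.

My band could be mixed too. After long kifunensine treatment, EDEM1 runs high even without its N-glycans, perhaps because it keeps its signal sequence. Calling that whole shift mannose would be wrong.

But that error needs a claim about which form is present, and I've been asked for a total. Cleaved and uncleaved EDEM1 both carry the C-terminal tag, and hot SDS extracts both, so their proportions can't change my answer.

An ordinary anti-HA blot will do. I'll expose within the linear range, box the whole EDEM1 signal, normalise to total protein, and report treated over control.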